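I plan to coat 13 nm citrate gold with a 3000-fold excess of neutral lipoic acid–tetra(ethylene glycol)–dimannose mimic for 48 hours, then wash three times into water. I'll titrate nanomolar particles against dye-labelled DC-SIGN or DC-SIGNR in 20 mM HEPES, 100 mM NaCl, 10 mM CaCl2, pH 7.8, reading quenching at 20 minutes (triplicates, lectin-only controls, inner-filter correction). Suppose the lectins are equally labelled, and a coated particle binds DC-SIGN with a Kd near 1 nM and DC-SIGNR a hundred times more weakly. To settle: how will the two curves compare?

My first thought is whether the gold survives this buffer. Citrate gold relies on charge repulsion, and 100 mM NaCl with 10 mM calcium would clump it. These particles, however, will carry a hydrated glycol and sugar layer anchored through two sulfurs, whose steric protection is largely insensitive to salt. A 13 nm sphere has about 530 nm² of surface, enough for roughly 2000 ligands, so a 3000-fold excess over 48 hours should cover it. Salt-driven clumping is therefore unlikely.

I also need to consider that ordinary quenching titrations assume a fairly transparent quencher, as small molecules often are. This gold has an absorbance of roughly 0.25 per nanomolar per centimetre near 520 nm. Correction is workable at a few nanomolar, but not near 100 nM in an ordinary cell. That limits measurement of the weaker Kd without hiding the contrast.

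I expect DC-SIGN quenching to rise steeply and approach a plateau at low nanomolar gold, while DC-SIGNR stays shallow and nearly linear. With lectin dilute enough to avoid depletion, the bound fractions would be about 50% versus 1% at 1 nM, and 83% versus 5% at 5 nM. The DC-SIGNR curve lies about a hundredfold to the right and probably won't saturate within the usable range.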